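Dear colleague,

Anyone checking a conditional knockout mouse would be inclined to call a brain region spared if its RNA stain and behaviour looked normal. Recordings can nevertheless find many neurons without receptor currents, probably hidden among expressing neighbours. What a population does together need not reveal how many members still work.

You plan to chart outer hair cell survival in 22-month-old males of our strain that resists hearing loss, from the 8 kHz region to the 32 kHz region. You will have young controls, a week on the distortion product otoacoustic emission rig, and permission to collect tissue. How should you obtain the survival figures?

Emissions would be your regional stain, blending many cells into one reading. We don't know exactly why they persist, though the survivors may be sufficient. Relying on them, you could describe a badly depleted region as intact.

Mice like ours can have almost unchanged emissions with half to three quarters of the matching cells absent. The apex can suffer first, so good agreement at 32 kHz won't validate lower frequencies.

Please count the cells. After recording, stain whole mounts with phalloidin and myosin VI antibody, and score 100 micrometre stretches at every place you will describe. Give each as a percentage of the young density there. For any ear without counts, write that substantial loss cannot be excluded.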